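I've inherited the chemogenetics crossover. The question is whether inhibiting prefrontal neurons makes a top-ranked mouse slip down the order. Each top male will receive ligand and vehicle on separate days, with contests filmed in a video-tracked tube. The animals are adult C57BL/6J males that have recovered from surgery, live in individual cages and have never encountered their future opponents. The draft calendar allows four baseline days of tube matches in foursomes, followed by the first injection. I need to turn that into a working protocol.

A fall in rank means something only if the mouse would otherwise have stayed put. These males would meet nowhere but the tube, so I should expect spontaneous reversals throughout the first week, and I could mistake one for a drug effect. They probably need territorial contact to form a hierarchy, so adding it is my main change.

First, I'll assemble foursomes from different litters, within two weeks in age and about two grams in weight. They need five to seven days housed alone beforehand and will stay that way.

Second comes the resident-intruder round robin. Each pair gets one session in each mouse's cage, lasting 30 to 60 minutes under dim red light. That makes n(n−1) sessions, so I need about six days for twelve.

Third, I'll time fleeing, avoiding, curling up and upright fending. With A as one mouse's defensive duration and B as his opponent's, a larger A/(A+B) should foreshadow a lower position. I won't pick likely leaders by attacks or size.

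Fourth, baseline grows to at least seven days, with two tube round robins daily and the order reversed in the second.

Fifth, I need evidence of a hierarchy, since even random wins put somebody first. I'll follow Elo ratings, which move most after upsets, and score stability between round robins from zero, when every rank changes, to one, when none does. I'll also count each pair's consecutive repeats, stopping at four and returning to zero after a reversal. Both scores should beat simulated coin flips. Nobody gets injected until ranks have held for at least four round robins.

The support comes from males of this strain in one lab, and others report mixed results, so I'll measure our own baseline reversal rate. Longer tube testing might also settle things. If I want to credit the cage encounters rather than practice, I'll need time-matched groups that get only the tube.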